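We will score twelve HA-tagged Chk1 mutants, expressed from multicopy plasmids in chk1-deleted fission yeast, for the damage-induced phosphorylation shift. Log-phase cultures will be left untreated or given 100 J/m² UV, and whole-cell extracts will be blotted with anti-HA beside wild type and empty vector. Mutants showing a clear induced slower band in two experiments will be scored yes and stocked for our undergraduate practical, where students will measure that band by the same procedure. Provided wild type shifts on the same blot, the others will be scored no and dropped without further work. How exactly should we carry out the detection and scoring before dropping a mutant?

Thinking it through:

What does a no need to mean here? It only means that a mutant does not give students a clear band by this procedure. The screen tests exactly that, so missing a faint shift costs little.

Could multicopy expression hide the response? If Chk1 is tenfold overproduced and phosphorylation does not keep pace, a 30% shifted fraction could become 3%. But wild type faces the same problem on the same blot. A mutant obscured by its own expression level would also fail in class.

Is the dose enough? I expect 100 J/m² to make thousands of lesions per genome, which is ample. Shielding, phosphatase activity or poor gel resolution could erase the signal, but each should also erase the wild-type shift. None gives me a reason to change the plan.

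How would I run it? I would grow cells to mid-log phase under plasmid selection and split each culture. I would irradiate one half as a thin layer on a filter and mock-treat the other. Both then recover in medium for about 45 to 60 minutes at 30°C. I would break equal cell numbers with beads in TCA, neutralize and boil in sample buffer. Each pair goes in adjacent lanes of an 8% gel with low bisacrylamide, run until the roughly 60 kDa protein is well down. Then I would blot with anti-HA and take unsaturated exposures.

A blot counts when wild type shifts clearly and empty vector is blank at that position. Score yes when a distinct slower band appears or strengthens after UV in both experiments. Score the rest no and drop them as planned. I am confident that this is sufficient for choosing teaching strains.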